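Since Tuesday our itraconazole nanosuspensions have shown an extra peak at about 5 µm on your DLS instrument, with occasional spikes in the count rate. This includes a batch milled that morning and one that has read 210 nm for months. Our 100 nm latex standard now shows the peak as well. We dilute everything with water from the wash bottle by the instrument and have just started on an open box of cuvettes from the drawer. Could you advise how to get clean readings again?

The likeliest cause is dust or microbial growth in the wash bottle, followed by dusty cuvettes from the open box. Since the latex shows the same peak, your suspensions are probably fine. A few large particles drifting through the beam would explain both the peak and the spikes.

1. Rinse a cuvette from a sealed box three times with fresh water passed through a 0.2 µm filter, discarding the first few millilitres of filtrate. Make a new latex dilution in it, ideally in filtered 10 mM NaCl. Expect a single peak near the certified size and a PDI below 0.1.
2. If that is clean, run two blanks: wash bottle water in a clean cuvette, and filtered water in a drawer cuvette. Spikes in the count rate identify the culprit, and it may be both.
3. Replace whichever fails. From then on, filter diluent daily, keep cuvettes covered and cap them once filled. Avoid filtering the nanosuspensions, as that removes drug particles.
4. If the peak persists, try fresh pipette tips and another latex bottle, tap out any bubbles and wipe the cuvette windows. If filtered blanks still spike, clean the cell holder as the manual describes and contact service.

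Once the latex passes, rerun the 210 nm batch, then repeat everything measured since Tuesday, because those Z-averages and PDIs may be inflated.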